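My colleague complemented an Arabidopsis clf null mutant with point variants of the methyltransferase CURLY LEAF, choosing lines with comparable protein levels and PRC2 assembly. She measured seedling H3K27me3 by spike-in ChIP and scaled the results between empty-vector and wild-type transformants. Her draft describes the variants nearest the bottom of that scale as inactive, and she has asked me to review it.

The "inactive" calls need a different zero. CLF shares partners with its paralog SWINGER, which might compensate more when CLF is absent than when any CLF protein occupies the complex. Empty-vector plants would then carry extra background, hiding weak activity.

Grow the lines again alongside a catalytically dead CLF rescue with matched expression and assembly, and score each replicate as 100 × (variant − dead)/(wild type − dead). This concern is extrapolated from limited evidence on mammalian EZH1, so score empty vector too. If it lands at zero, her original scale stands.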